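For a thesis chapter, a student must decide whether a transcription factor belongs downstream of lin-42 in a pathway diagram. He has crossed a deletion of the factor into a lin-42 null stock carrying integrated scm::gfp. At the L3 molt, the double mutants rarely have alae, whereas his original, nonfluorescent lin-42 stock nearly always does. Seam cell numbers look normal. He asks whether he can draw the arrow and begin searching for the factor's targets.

**1. Do these observations show that early alae require the factor?**

No. The strains differ in the reporter as well as the deletion. Multicopy scm::gfp can by itself eliminate nearly all precocious alae in lin-42 nulls, so an irrelevant deletion could give the same picture. Normal seam counts offer no reassurance, because suppressed animals still have 16 cells per side.

**2. What should he do before searching for targets?**

He should build the double mutant without the reporter and score it beside the unmarked single mutant by DIC at the L3 molt. Both should hatch onto ample food, since starvation also suppresses. He should record absent, partial and complete alae in at least 20 of each, then apply Fisher's exact test to the any-alae and complete-alae fractions. Only suppression that persists supports a genetic interaction.

**3. Could he simply switch markers?**

He would first have to test the replacement against unmarked mutants. The mlt-10::gfp array also suppresses strongly, while elt-5::his-24::mCherry appears harmless and is the best first choice. This knowledge rests on one null allele, so he should check his own.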